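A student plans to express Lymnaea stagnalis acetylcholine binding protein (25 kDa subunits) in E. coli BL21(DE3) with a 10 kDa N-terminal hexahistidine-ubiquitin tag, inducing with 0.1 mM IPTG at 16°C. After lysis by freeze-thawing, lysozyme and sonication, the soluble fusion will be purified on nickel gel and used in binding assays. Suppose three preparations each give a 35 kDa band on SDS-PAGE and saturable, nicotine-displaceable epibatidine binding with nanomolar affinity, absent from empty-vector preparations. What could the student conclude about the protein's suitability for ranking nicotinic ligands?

Each subunit carries a tag about 40% of its own mass, which could conceivably hinder pentamer formation or encourage aggregation. The 35 kDa band cannot settle this, since SDS separates the subunits and shows only that the fusion is the expected size.

The binding result does address it. The ligand site lies between adjacent subunits, with one supplying the principal face and its neighbour the complementary face. Free monomers or misfolded aggregates would not give saturable, nanomolar epibatidine binding that nicotine displaces. Its absence from empty-vector preparations assigns the activity to the fusion, and three preparations show that it is reproducible. Any inactive fraction would lower the number of sites per milligram without altering the affinity of the working sites or the order of competing ligands.

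The student can conclude that the fusion forms functional, native-like binding sites and is suitable for ranking nicotinic ligands by their affinity for this protein, with the tag left on. Competition against epibatidine will give IC50 values, which can be converted to Ki using the epibatidine concentration and its measured Kd.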